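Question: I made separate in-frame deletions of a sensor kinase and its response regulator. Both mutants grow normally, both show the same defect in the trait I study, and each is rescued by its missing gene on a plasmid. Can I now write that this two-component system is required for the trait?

Best answer: First delete both genes in one strain, because that strain could be normal.

Each of your mutants retains an unpartnered protein. A lone kinase may phosphorylate other regulators, while a lone regulator may acquire phosphate elsewhere with no kinase to switch it off. Either could cause your defect. Complementation restores function and partnership together, so rescue fits both explanations.

Make an unmarked, in-frame double deletion and complement it with both genes at near-native expression. Assay it alongside the wild type, singles and complemented strains, using empty vector in all uncomplemented strains. Compare the double directly with the wild type and each single.

A defective double that both genes rescue supports your claim. If its confidence interval excludes a meaningful defect, the system is dispensable under those conditions. In that case, return each gene alone to the double and see whether the defect reappears.

Evidence for this problem is limited, and its frequency and mechanism are unsettled. Until you have checked, write only that losing either gene impairs the trait.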